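To learn where protective antibodies grip HIV, immunologists try soaking them out of plasma with one subunit of its coat. Antibodies to one sugar-bearing site often stay behind and are misassigned, possibly because they prefer the assembled coat.

Similarly, some antibody fragments stain a cell's receptor only when it holds a drug, which they can touch too. Drug-free staining misses them. Both tests offer only part of the target.

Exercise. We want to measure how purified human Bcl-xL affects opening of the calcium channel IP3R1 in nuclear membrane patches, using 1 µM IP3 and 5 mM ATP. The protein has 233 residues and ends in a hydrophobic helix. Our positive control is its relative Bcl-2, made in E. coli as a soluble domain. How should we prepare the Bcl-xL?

Solution. Copying the control's design would let a piece represent the whole, and pieces can lose contacts that an interaction needs. Here the helix anchors Bcl-xL in the membrane and, like the coat's other subunits or the drug, may support binding. Omitting it could make a real inhibitor look inert.

Purified Bcl-xL does need its anchor to inhibit in this assay, whereas Bcl-2 does not, although evidence is limited and the mechanism unproven. Express residues 1–233 with an N-terminal His6 tag. Confirm the tail by intact mass, since bacteria can clip it. Then, because good folding doesn't establish activity, titrate the protein against dye-loaded liposomes with 100 nM Bax and 20 nM cBid. Look for release to halve near 20 nM before patching.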